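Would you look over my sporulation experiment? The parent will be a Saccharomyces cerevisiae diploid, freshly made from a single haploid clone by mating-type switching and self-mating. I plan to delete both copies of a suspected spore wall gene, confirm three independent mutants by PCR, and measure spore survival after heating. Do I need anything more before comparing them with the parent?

Your usual checks will do. In heterozygous diploids, nulls can become homozygous across most of a chromosome, confounding their phenotypes without affecting the deletion PCR. Your parent carries one haploid genome twice, so copy-neutral loss of heterozygosity has no different background alleles to uncover and needs no test.

Confirm both insertion junctions and the absence of the coding sequence, with the parent as a control. Stay alert to suppressors and aneuploidy, as with any knockout. Then sporulate the three mutants beside the parent and run the heat assay.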